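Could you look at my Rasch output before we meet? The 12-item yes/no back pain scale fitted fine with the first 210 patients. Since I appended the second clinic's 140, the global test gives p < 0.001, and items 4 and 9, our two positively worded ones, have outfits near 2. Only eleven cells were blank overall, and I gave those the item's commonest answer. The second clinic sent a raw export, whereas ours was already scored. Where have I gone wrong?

Items 4 and 9 almost certainly weren't reverse scored in the second clinic's raw export, so they run backwards for those 140 patients. Eleven filled cells wouldn't do this.

To confirm, correlate each with the total of the other ten items, separately by clinic. Expect positive values in yours and negative in theirs. Check that their yes/no codes match yours, then recode those two as 1 minus the 0/1 value, in their rows only, and refit. Restore the blanks too, since Rasch estimation handles them.

If the correlations aren't negative, or misfit remains, check their column order and wording, then fit each clinic separately and test for differential item functioning by clinic. Bring those results and the raw export when we meet.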